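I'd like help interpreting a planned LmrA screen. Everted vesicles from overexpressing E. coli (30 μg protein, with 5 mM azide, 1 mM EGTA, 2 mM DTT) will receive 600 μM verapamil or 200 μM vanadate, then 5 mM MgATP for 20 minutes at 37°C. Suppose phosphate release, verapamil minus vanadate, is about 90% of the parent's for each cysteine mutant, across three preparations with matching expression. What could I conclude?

The phosphate in your tubes will come from LmrA, host enzymes, spontaneous ATP breakdown and contamination of the ATP stock. The last two are shared by both arms and subtract out. The main host enzyme, F1Fo, is largely suppressed by azide, and its remainder mostly cancels because it is insensitive to vanadate. Released phosphate stays outside everted vesicles, and little should be consumed in washed membranes.

What survives the subtraction is LmrA plus vanadate-sensitive host enzymes, such as MsbA and P-type pumps, and any effect of verapamil on the residual background. Could these make a dead mutant look active? They would have to supply about 90% of the parent's signal. Even a 30% host share would leave a dead mutant at 30%, and would only turn your 90% into a true 86%. With well-overexpressed, active parent LmrA, such dominance by scarce native proteins is unlikely. Empty-vector or catalytically dead vesicles would put a number on that floor.

ATP depletion could also compress differences. However, assuming 100 μL and a rough rate of 100 nmol/min/mg, you would consume 60 of 500 nmol, too little to hide a large defect.

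The more relevant limit is what the final number combines. Subtracting vanadate retains both basal and verapamil-stimulated turnover, so a mutant with higher basal activity and weaker stimulation could give the same total. Hydrolysis can also continue without moving any drug.

You could conclude that the mutants retain near-parental vanadate-sensitive ATPase activity in the presence of verapamil, so none of the substitutions grossly disrupts folding or catalysis under these conditions. I wouldn't interpret the 10% shortfall. To claim preserved drug stimulation, add a solvent-only arm, and to claim preserved transport, measure it directly, for example with Hoechst 33342.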